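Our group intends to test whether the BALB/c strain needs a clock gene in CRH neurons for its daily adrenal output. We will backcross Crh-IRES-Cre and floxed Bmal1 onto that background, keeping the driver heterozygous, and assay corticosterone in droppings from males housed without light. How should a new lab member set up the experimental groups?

Most people would simply compare carriers with noncarriers. However, in floxed C57BL/6JN males, one copy leaves BMAL1 in paraventricular CRH neurons, while two remove it and blunt corticosterone rhythms in darkness.

1. Breed zero-, one- and two-copy floxed males, because results differ between labs and BALB/c may differ too.
2. Co-stain CRH and BMAL1 at one circadian time, because the protein cycles.
3. Keep one copy if it deletes well. If only two do, use two, adding homozygous Cre-only controls to reveal knock-in effects.
4. Change strategy if those controls are abnormal or neither dose deletes, since the comparison would be uninterpretable.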